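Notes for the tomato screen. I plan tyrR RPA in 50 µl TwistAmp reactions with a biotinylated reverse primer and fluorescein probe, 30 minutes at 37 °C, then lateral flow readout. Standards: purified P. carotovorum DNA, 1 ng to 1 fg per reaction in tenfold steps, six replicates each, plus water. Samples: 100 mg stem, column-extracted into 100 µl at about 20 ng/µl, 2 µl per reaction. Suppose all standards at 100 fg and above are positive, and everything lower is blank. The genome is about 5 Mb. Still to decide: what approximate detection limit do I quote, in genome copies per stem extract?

A 5 Mb genome weighs about 5.4 fg, so 100 fg represents roughly 20 genomes, each with one tyrR target. The blank 10 fg standard represents about two. The true threshold lies between these, and 20 is the lowest demonstrated level.

Following the target from the stem, some stays in unlysed cells or on the column. That loss matters for a limit expressed per mass of tissue, but not for copies already in the extract. Of the 100 µl eluted, only 2 µl enters the reaction, leaving 98% behind. Delivering 20 copies therefore requires about 1,000 in the extract. At that input, random sampling will almost never produce an empty aliquot.

The target arrives with about 40 ng of tomato DNA, which the standards lack. Background DNA can inhibit RPA by competing for recombinase and diverting primer searches, but this generally becomes important at roughly hundreds of nanograms to micrograms per 50 µl. The load here is well below that and is unlikely to shift the limit by a tenfold step. Plant phenolics and polysaccharides should also matter little after column purification and 25-fold dilution. The labelled product then undergoes the same strip readout as the standards, adding no sample-specific loss.

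The limit to quote is approximately 1,000 genome copies per 100 µl stem extract, equivalent to about 20 copies, or 100 fg, per reaction. It should be described as calculated from purified DNA standards and as excluding extraction losses.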